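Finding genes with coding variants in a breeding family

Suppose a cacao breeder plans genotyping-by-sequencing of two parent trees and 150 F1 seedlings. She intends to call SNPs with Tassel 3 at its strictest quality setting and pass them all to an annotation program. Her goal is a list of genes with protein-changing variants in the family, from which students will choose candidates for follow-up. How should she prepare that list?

An annotation program predicts the effect of a false SNP as readily as that of a real one, so the gene list depends above all on whether the input sites vary. A strict genotype quality (GQ) threshold does not ensure this. In cassava, Tassel 3 at GQ 99 can report about 30 times more spurious SNPs than GATK 3.4 at GQ 20. The extra sites have too few heterozygotes to be segregating, so spot checks of good markers reveal nothing. Tassel's disregard of base qualities may be responsible, but that idea is untested. Whether cacao shows the same gap is something the breeder must check.

She should begin by running a second caller on the same reads. From both outputs she removes unrelated samples, repeats and sites fixed for the non-reference allele. She filters by GQ and keeps sites called in about 80% of trees or more, without filtering on minor allele frequency (MAF).

Next she calculates Ho, the proportion of called trees that are heterozygous. A site below 0.2 is treated as AA×AA, and every call carrying the minor allele counts as an error. Between 0.2 and 0.8, a MAF of 0.37 or less indicates AA×Aa, where minor-allele homozygotes are errors, while a higher MAF indicates Aa×Aa, where homozygous parents are errors. Above 0.8, the cross is AA×aa and homozygous seedlings are errors. These rules catch only Mendelian violations, and their results have yet to be set against independent genotypes.

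Since GQ scales differ, she repeats this at several thresholds and compares the callers where their two middle classes contain equal numbers of calls. The decisive figure is the number of SNPs with Ho below 0.2, for which one chromosome is enough. If both callers give few relative to segregating SNPs, she chooses on the other classes. If Tassel gives several times more, or both give many, she discards those sites before annotating any genes.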